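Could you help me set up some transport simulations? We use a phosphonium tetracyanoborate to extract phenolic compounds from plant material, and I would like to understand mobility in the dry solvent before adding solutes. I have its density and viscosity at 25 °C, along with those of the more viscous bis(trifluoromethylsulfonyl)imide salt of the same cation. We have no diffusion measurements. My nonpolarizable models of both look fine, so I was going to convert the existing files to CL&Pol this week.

Replace the tetracyanoborate charges before you convert, assuming they came from CHELPG. Those can look fine until polarization is switched on, when the anions gather together and both ions become roughly four to seven times too sluggish. The reason is unsettled, though induced dipoles may amplify fitting errors on the inner atoms. Your other anion can keep its charges.

Start by loading the optimized tetracyanoborate wavefunction into Multiwfn and choosing atomic dipole moment corrected Hirshfeld (ADCH) analysis. It subtracts each atom's portion of the electrons from its nuclear charge, q_A = Z_A − ∫w_A ρ dr, with the weight w_A set by overlapping free-atom densities. It then reproduces each atom's dipole using nearby corrections with no net charge. Copy the corrected output.

Next, average over the carbons and over the nitrogens, making q_B + 4q_C + 4q_N exactly −1. Do not reduce the ionic charge. Edit the topology, then attach the Drudes, and check that core plus Drude returns each ADCH number.

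Be especially careful when scaling the Lennard-Jones well depths. Only the cation–anion entries should change, so compare the coefficient files before and after. If your script also weakens cation–cation and anion–anion attraction, you can expect a low density and diffusion that is ten to twenty times too high.

Then run both liquids long enough to reach diffusive motion. Overlay the polarizable and nonpolarizable anion–anion radial distribution functions and watch for extra close contacts. Compare the densities with yours. Since you lack diffusion data, use your viscosities: the tetracyanoborate ought to be the faster liquid. Getting a trend across cations right would not be enough, as bad charges can manage that too.

Should you see clustering and slow motion, repeat the run altering nothing but the anion charges. Should you see low density and very rapid motion, go to the pair coefficients first. Please finish these checks before production, because the recipe has support from very few phosphonium salts, and only at your temperature.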